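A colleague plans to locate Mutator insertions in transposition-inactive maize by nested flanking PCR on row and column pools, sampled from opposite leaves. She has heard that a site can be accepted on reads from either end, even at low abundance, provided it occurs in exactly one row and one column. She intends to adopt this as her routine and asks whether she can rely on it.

Most people would first demand both junctions and a typical abundance. That discards the quarter or so of sites with one end, plus the weak ones, since insertions differ several hundredfold in counts. An insertion detected in both pools is steadier, usually within twofold. Her rule is therefore practical, although retaining more sites doesn't establish that it beats strict filtering for accuracy. She should run locus-specific PCR on about 20 one-ended or weak calls and 20 strong, two-ended calls, with several siblings apiece. Similar confirmation rates justify adopting it; a clear shortfall means raising her read minimum.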